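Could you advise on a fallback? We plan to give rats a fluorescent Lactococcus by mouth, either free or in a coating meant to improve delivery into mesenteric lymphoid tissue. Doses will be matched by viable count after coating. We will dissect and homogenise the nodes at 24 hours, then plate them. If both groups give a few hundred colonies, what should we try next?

Most people would ask whether coating killed the bacteria, but your matched viable doses take care of that.

I would look at the boundary of your sample, which is wider than the boundary of your question. Signal from just outside a target gets added to it, and can swamp what you hoped to see. Something similar probably affects a membrane tension probe in microscopy. Images of a cell's underside seem to catch free membrane curving up at the outline, making even retracting edges look tense.

Your nodes will include capsule and lymphatic stumps. Bacteria lodged there would inflate apparent entry in both groups, and could hide a coating that moves a larger share inside. You might then discard a useful formulation.

So find out where the bacteria are before raising the dose. In mice, homogenates can produce hundreds to a thousand colonies with nearly everything outside the lymphoid tissue. That is only a suspicion for your strain in rats, but sections should settle it. Reserve animals from each group, leave their nodes' surroundings attached, and cut 10 µm sections at several depths. Stain B-cell and T-cell zones, tile whole sections, and count intact bacteria in each compartment. Compare numbers within those zones, keeping the plates as your evidence of viability.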